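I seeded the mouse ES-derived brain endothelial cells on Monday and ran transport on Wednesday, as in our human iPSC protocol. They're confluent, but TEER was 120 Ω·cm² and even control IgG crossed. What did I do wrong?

You probably just assayed too early. Confluence precedes junction tightening, and mouse ES-derived cells need about a week rather than the human 48 hours, so 120 Ω·cm² on day 2 is unsurprising. In order of likelihood:

1. The junctions are immature. Feed daily, maintaining 10 µM retinoic acid, and plan transport for day 7 or 8. Lines may differ, so measure TEER daily and dose at the plateau, once it reaches about 300 Ω·cm² and Lucifer yellow Papp is around 1 × 10⁻⁶ cm/s or below.

2. There are small holes. If TEER stays flat or inserts vary widely, stain for claudin-5, including the rim. Seed more densely (1 × 10⁶ cells/cm²) on collagen IV/fibronectin and change medium gently.

3. The human medium doesn't suit them. If coverage is complete but TEER stalls, try 1.4 µM hydrocortisone with astrocyte-conditioned medium below, or astrocyte co-culture.

Some IgG crosses even good barriers, so compare against a cell-free insert, and remove free dye if yours is labelled.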